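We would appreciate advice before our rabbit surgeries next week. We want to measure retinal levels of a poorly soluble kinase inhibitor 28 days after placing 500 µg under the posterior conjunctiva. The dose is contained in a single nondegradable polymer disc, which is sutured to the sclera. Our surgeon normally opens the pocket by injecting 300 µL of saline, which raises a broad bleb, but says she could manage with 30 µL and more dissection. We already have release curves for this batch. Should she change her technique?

She can keep using 300 µL to open the pocket. Bleb size matters when the fluid carries slowly dissolving drug particles and so determines where they settle. In that case a large, dilute injection can give much lower retinal levels than a compact one, perhaps because more conjunctival vessels and lymphatics reach the deposit, or because particles leak back out.

Your whole dose sits in one sutured disc. Saline cannot scatter it or wash it back through the opening, and its footprint will be the same after the fluid is absorbed. Reducing the volume would add dissection without making the depot any more compact.

Use the same quadrant and distance from the limbus in every animal, seat the disc flat, and close the conjunctiva securely. Inspect for exposure or displacement during follow-up. At day 28, dissect the retina away from the choroid and pigment epithelium, sampling at consistent distances from the implant. Recover each disc and subtract its remaining drug from the starting content to compare actual release with your bench curves.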